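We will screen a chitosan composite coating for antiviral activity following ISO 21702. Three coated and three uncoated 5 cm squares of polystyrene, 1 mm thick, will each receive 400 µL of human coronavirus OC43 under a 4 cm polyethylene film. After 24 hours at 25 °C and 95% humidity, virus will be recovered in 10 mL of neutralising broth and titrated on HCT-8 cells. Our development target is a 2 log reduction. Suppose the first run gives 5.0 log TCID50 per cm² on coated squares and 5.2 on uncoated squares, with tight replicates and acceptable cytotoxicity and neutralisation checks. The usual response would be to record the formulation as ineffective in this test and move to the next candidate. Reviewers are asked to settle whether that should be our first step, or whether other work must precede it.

The difference is 0.2 log against a target of 2, so I need to ask whether anything could have hidden about a hundredfold reduction. Endpoint titration is coarse enough that 0.2 log may be nothing at all, but with tight replicates it is not coarse enough to conceal the remaining 1.8.

ISO 21702 is built around non-porous surfaces and is normally run with influenza virus or feline calicivirus, whereas I have a coating that may swell and a different virus. If the chitosan soaked up inoculum or held on to virions, recovery would fall and the coating would look better than it is. That cannot explain a failure. OC43 might have decayed over 24 hours and left no room to see an effect, but the uncoated squares still carry 5.2 log per cm², which is ample. HCT-8 cells can be awkward to score, yet both arms share the readout, and the cytotoxicity and neutralisation checks passed.

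I wonder next about contact. Spreading 400 µL under 16 cm² gives a layer about 0.25 mm deep, the standard geometry, and a day at high humidity gives virus time to diffuse to the surface without drying. Nothing reported suggests peeling or patchy coverage, and the thickness of the polystyrene hardly matters over so long an incubation.

The chemistry deserves a moment, because chitosan loses much of its positive charge near neutral pH, and proteins in the inoculum may mask what remains. It might perform better in acid or in cleaner fluid. But that would be a possible reason why this formulation failed, and would leave the measurement intact. No acidic use is specified, and the proposed conclusion is already confined to this test.

I am confident that no other work needs to come first. I would record the formulation as ineffective against OC43 under these conditions, with its 0.2 log reduction, and move to the next candidate.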